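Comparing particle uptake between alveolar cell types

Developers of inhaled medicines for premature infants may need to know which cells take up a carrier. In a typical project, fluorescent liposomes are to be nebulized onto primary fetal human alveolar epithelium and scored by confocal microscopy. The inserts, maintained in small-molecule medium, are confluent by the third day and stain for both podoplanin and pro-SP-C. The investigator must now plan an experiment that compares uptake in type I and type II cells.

The comparison requires enough cells of each type, and that depends on when the surface meets air. At confluence, the layer is largely type I-like. Type II cells emerge on top over the following days, in greater numbers if the culture stays submerged. An immediate airlift therefore leaves fewer to score and makes their uptake estimate less reliable.

Maintain medium on both sides for 7–14 days from seeding, choosing 14 where possible. Then withdraw the apical medium for a further 7–14 days, keeping the formulation unchanged. This second phase preserves the population while junctions and surfactant production mature. Nebulize at its end.

Assign cell identity with HTII-280 for type II and HTI-56 for type I. Podoplanin and pro-SP-C occur together in most of these immature cells and cannot separate them.

As the timing is provisional, establish it for each lot. Stain submerged inserts on days 3, 7, 14, and 21, recording both cell density and 100 × HTII-280+ cells / total nuclei. Lift experimental cultures at the plateau, typically around 10%.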